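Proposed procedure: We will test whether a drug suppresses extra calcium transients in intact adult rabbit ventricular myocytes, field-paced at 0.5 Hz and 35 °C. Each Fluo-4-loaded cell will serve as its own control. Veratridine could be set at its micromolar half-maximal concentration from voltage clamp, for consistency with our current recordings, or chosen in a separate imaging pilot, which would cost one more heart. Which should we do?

Comments: Uneven dye loading would be many reviewers' first complaint, but comparing each cell with itself takes care of that.

The first option assumes that sensitivity of a component predicts sensitivity of the whole. That can fail badly when the whole sums a small effect over many cycles and the component was measured with summing prevented.

Paced adult mouse myocytes can give unpaced transients within minutes at about 20 nmol/L, a hundredfold or more beneath clamp doses, and suffer irreversible overload at higher levels. Sodium gained with each beat probably drives the calcium loading. Your cells are also unclamped and beating, so I suspect that the micromolar option would make rescue impossible and condemn the drug unfairly.

Run the pilot, since the mouse figure may not hold at your species, rate and temperature.

1. Start regularly beating cells near 20 nmol/L veratridine.
2. After more than two minutes, count peaks between stimuli for 50 seconds.
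3. Climb in small increments if there are none. If hypercontracture begins, try less on fresh cells.
4. Test the drug at a concentration that maintains extra events while leaving cells alive through treatment and washout.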